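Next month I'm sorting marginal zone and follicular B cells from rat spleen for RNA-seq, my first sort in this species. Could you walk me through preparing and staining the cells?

Mash fresh spleen through a 70 µm strainer into cold PBS with 2% FBS and 2 mM EDTA, lyse red cells briefly and wash. Block with anti-rat CD32, then stain 10 million cells per 100 µl for 25 minutes on ice with titrated CD45RA (OX-33), CD3, IgM, IgD, CD90 and HIS57. Wash, filter and add DAPI.

Gate live CD45RA-positive singlets lacking CD3 and CD90, which excludes immature cells. Marginal zone cells are IgM-high, IgD-low and HIS57-bright, while follicular cells are IgM-low and IgD-high. Keep CD4 out of dumps and enrichment cocktails, because most rat marginal zone B cells carry it, unlike those of mice, and you could lose many and end up sequencing a CD4-low remainder.

Using a 100 µm nozzle, collect about 50,000 cells each into cold buffer, check purity and lyse promptly. Rehearse once, including RNA extraction.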